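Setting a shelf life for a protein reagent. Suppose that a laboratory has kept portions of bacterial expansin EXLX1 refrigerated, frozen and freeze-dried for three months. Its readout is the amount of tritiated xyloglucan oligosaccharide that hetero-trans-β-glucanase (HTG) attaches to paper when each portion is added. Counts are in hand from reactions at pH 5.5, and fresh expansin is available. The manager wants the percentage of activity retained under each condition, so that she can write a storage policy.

A loss of activity can be measured only where active protein differs clearly from none. At pH 5.5, HTG works best, yet expansin scarcely stimulates it. Intact and ruined samples can therefore give the same counts, and the existing data cannot rank the storage conditions.

First establish the contrast. Assay fresh expansin and plain buffer in triplicate at pH 4.5, 5.5, 6 and 6.8. Subtract inactive-HTG blanks, then divide the expansin counts by the buffer counts. Select the largest reproducible ratio whose counts stand well clear of background. Expect this at pH 4.5, with smaller gains at 6 and 6.8.

Every tube needs bovine serum albumin at 0.33 mg/ml. Otherwise even spoiled expansin might raise the counts by keeping HTG off the cellulose. True stimulation withstands a large albumin excess.

Next, rerun the stored portions beside a dilution series of fresh protein, since the response may be curved. Percentage retained = 100 × equivalent fresh dose / stored dose added. This use needs its own validation, for example with known mixtures of fresh and inactivated expansin.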